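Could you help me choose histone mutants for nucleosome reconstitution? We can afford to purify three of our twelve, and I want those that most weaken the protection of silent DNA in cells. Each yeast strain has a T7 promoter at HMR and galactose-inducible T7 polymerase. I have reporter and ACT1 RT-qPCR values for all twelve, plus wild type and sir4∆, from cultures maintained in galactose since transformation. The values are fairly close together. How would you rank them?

I would remeasure before committing to purification. With polymerase present for generations, even wild-type HMR leaks, and a gap of a hundredfold or more from sir4∆ can close to a few fold. Your ranking would reflect long-term escape within that narrow range and might miss the mutants with the weakest initial protection.

1. Retransform the parent strains and select without galactose.
2. Pilot wild type and sir4∆. Grow them in selective 2% raffinose to OD600 0.7, sample, then add galactose to 2%. Sample again at 0.5, 1, 2, 4 and 8 hours, keeping the density steady.
3. Pick a time when sir4∆ is high and wild type has hardly moved. Expect about two hours, though your construct may differ.
4. Induce the whole panel that way in triplicate. Assay random-primed total RNA, include polymerase-free controls, and blot for polymerase, since histone mutations can alter galactose induction.
5. Divide reporter/ACT1 in sir4∆ by reporter/ACT1 in each mutant.

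Purify the three with the lowest reproducible ratios at that time, provided their polymerase levels are comparable.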